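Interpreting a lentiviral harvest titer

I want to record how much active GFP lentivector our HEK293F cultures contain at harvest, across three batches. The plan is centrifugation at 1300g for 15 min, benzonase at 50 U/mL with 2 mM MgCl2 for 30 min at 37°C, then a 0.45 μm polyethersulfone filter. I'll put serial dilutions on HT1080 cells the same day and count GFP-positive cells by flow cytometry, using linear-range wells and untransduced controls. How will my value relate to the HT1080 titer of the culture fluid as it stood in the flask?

Your assayed sample differs from the flask fluid by a spin, a warm incubation and a filtration. Any losses would be shared across batches, but they wouldn't cancel in an absolute titer, so each needs sizing.

The spin is far too gentle to pellet free particles of about 100 nm. They would move roughly a millimeter or less in 15 minutes, in a liquid column several centimeters deep. What you remove is mainly cells, debris and vector attached to them, which is not part of the free vector titer. Likewise, 0.45 μm pores are several particle diameters wide, and polyethersulfone binds little protein. Substantial filter loss would require heavy aggregation, clogging or a tiny volume on a large membrane, and spinning first makes clogging less likely.

The incubation also costs little. Benzonase cannot reach the genome inside an intact particle, and with a functional half-life of roughly several hours or more at 37°C, another 30 minutes loses only around 5% or less. Titering the same day avoids freeze-thaw loss, and the HT1080 assay's efficiency is common to both values you are comparing.

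You should therefore get approximately the HT1080 titer of the fluid in the flask, perhaps slightly lower. As a rough estimate, I'd expect handling losses of no more than 10–20%, comparable to ordinary assay variation. Keep the samples cold while they wait, and report the value as HT1080 transducing units per mL of clarified harvest, without a correction factor.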